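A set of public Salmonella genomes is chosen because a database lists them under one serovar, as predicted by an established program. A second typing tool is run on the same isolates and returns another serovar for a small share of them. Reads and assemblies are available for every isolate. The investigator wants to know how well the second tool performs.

A stored call depends on the genome, input type, software version and settings, so rerunning the same program can change it. If a fraction d changes, and the second tool follows the rerun, that tool shows d apparent errors before making any of its own. Therefore rerun locally, and compute matches divided by isolates against both sets of calls.

Serovar depends on antigens, whereas a core genome MLST label names the nearest reference, whose antigens may differ. Hence relabel only when local calls, an antigen-gene tree and genome clustering agree.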